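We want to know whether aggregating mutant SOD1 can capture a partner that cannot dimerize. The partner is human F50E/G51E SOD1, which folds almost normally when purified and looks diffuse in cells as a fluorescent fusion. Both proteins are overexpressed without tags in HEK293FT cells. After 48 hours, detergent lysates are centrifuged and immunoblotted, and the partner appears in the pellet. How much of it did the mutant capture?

Counting the whole band as captured would overestimate recruitment. A centrifuge collects insoluble protein whatever its origin, so the partner's pellet signal is P = B + R, where B became insoluble independently and R was recruited. P approximates R only when B is small.

Here B is large. Overexpressed alone for 48 hours, this untagged monomer pellets about as readily as the disease mutant A4V. Purified folding and diffuse fluorescence measure other properties and cannot estimate B.

Therefore, first express the partner alone, matching tag, cells, expression level, harvest time and detergent. Divide pellet signal by supernatant signal, and compare this index with wild-type and A4V standards. Use pelleting to report recruitment only if the baseline is near wild type.

Subtracting a high baseline will not recover R, because co-expression may change B. Instead, compare indices with and without mutant at 24 and 48 hours, reading differences as influence. For association, look separately for fluorescent partner retained in mutant inclusions after saponin treatment, with tags swapped and each fusion also expressed alone.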